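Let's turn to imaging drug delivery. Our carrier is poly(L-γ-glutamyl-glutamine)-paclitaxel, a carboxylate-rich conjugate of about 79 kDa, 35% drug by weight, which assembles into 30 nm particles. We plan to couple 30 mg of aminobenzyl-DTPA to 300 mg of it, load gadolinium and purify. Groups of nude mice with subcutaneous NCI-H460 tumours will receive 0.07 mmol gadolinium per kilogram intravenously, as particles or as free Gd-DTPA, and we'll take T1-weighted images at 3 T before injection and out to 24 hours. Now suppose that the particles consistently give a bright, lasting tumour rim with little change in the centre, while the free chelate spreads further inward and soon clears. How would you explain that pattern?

Let's start with what we've injected besides a contrast agent. Thirty milligrams of chelator is roughly 0.05 mmol on about 330 mg of product. Our gadolinium dose therefore brings roughly 450 mg/kg of conjugate, or 150 mg/kg of paclitaxel, and more if coupling is incomplete. That is a therapeutic dose which the free-chelate mice don't receive. Could it shut down the central vessels? It would have to act before the particles had circulated through the tumour, yet the drug is ester-linked and released slowly. It might modify the 24-hour image, but it is unlikely to create a rim present throughout.

Next we consider gadolinium loading. Gd³⁺ can bridge the polymer's carboxylates, while coupling changes its charge, so we could be injecting something larger than 30 nm. Removing loosely bound metal should reverse most bridging, and gross aggregates would mainly go to liver, spleen and lung, giving poor tumour enhancement. We should size the final product, but a consistently bright rim argues against serious aggregation.

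Could the label hide itself in the centre through T2 shortening? That would need local gadolinium around millimolar or above, which is implausible in the least accessible region at this dose.

So we explain the pattern by size-dependent transport. The particles circulate for a long time, leak from the well-perfused peripheral vessels and stay nearby, because they diffuse slowly through matrix and high interstitial pressure suppresses inward flow. Their slower tumbling also gives more signal per gadolinium. Small Gd-DTPA diffuses further, then washes out and is cleared by the kidneys. Its inward spread shows that the centre is accessible to small molecules, although it may be poorly perfused or partly necrotic, which sections would show. We have peripheral carrier retention with limited penetration, remembering that MRI follows the labelled polymer and doesn't locate released paclitaxel.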